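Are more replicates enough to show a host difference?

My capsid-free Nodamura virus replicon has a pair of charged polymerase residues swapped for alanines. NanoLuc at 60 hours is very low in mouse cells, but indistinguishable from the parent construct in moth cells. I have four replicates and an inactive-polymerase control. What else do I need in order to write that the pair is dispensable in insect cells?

Most people would normalize to the parent, add replicates and run a test, but all of that assumes the light comes from mutant genomes. A revertant can outcompete them inside the transfected cells, and the same selection can recur in every well. Your inactive control never copies itself, so it gives no warning.

Find out what is in the moth cells. Take RNA early and at 24, 48 and 60 hours, and include your input transcript and any mouse samples with signal. Treat with DNase, run RT-PCR over the pair with a no-RT control, and request the chromatograms. Make sure replicon RNA is well above the inactive control, or you may just be reading leftover input.

At each base you changed, divide the parental peak height by the total. If that number goes up over time, the pair matters in moth cells as well. Restoring two codons takes multiple changes, so also suspect a trace of parent plasmid and repeat from a new, verified colony.

Sanger can miss minorities under about 10 to 20 percent. I would write "dispensable" only with stable sequence across the whole replicon and early kinetics like the parent's.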